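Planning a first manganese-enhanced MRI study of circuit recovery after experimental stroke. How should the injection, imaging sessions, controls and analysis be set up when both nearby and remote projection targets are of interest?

I'd inject about 100 nL of 50 mM MnCl2 slowly into spared perilesional motor cortex, avoiding the infarct. Acquire whole-brain 3D T1-weighted images and T1 maps beforehand and at about 6 and 24 hours. Include T2 images for lesion volume.

Keep both delays for remote targets too. In mice, even brainstem can enhance by 6 hours and fade as the injection site empties, while pallidum and nigra may keep gaining, possibly through relays. This dose or the stroke could shift that timing, so pilot both groups from 2 to 48 hours.

Compare stroke and identically injected sham animals at, say, 2 and 8 weeks, alongside behavioural testing. Use separate cohorts, since residual manganese and toxicity confound repeat injections. Start with 8 to 10 per group, refined by pilot variance.

Register with lesions masked, then measure R1 change blind at each delay in predefined striatal, thalamic, nigral and contralateral cortical regions, normalised to early injection-site uptake. Nearby enhancement can reflect diffusion or glial uptake, so confirm key findings with a histological tracer.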